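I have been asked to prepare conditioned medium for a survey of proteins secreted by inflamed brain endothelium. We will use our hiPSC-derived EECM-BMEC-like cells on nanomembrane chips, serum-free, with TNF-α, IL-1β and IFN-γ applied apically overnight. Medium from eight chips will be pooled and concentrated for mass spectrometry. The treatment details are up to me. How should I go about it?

With so little material, I am tempted to stimulate as hard as possible. But the thing I would be driving is also the thing that has to stay healthy, and beyond some level its output will reflect injury. Neuroscientists meet this when silencing inhibitory cells with light: excessive suppression can leave the cortex persistently bursty, so later recordings no longer describe normal function.

For me, excess cytokine would mean dying endothelium spilling its contents. The spectrometer would identify those proteins faithfully, and my list of secreted products would be inflated.

The usual ng/ml recipes are far too strong for this model, though the explanation is unknown. A night at 50 to 100 pg/ml each already costs cells, 25 pg/ml disrupts most barriers, and around 10 pg/ml gives activation. I will step through 1, 10, 25, 50 and 100 pg/ml beside untreated chips, checking whole live membranes, nuclear counts and ICAM-1. I expect to collect at 10 pg/ml, verifying coverage before pooling and adding chips if I need more protein.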